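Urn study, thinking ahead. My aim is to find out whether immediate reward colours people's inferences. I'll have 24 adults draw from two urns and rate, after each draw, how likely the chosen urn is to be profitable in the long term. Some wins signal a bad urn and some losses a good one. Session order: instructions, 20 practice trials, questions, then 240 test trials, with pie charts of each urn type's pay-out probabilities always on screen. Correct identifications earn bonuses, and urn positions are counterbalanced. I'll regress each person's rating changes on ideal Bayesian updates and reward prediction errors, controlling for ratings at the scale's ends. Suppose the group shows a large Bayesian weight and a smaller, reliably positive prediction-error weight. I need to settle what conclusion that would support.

Let's start with what we record, which is the movement of a rating after a pay-out. If reward had no influence beyond its information, a win signalling a bad urn would lower the rating, and a loss signalling a good urn would raise it. We would see a Bayesian weight and a prediction-error weight near zero. Those conflicting trials let us separate the two.

What else could give us the extra weight? People might forget the probabilities or think that they should rate the last pay-out. But we ask explicitly about long-term profit, provide practice and questions, and keep the charts visible. Widespread confusion would also fit poorly with a large Bayesian weight. A few confused participants could raise the mean, but would stand out in the individual coefficients.

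Could the scale produce it? Ratings near an end can move freely only inward, which could resemble a prediction-error effect because high expectations tend to precede negative errors. We already control for ratings at the ends, where this is strongest. Any remaining distortion would have to track prediction errors across the rest of the scale, so it is a less likely explanation than an effect of reward.

We can therefore conclude that people mainly follow the evidence, while immediate reward adds a smaller, systematic bias to their reported beliefs. For the same evidence, a better-than-expected pay-out makes the urn seem more likely to be profitable, and a worse-than-expected one makes it seem less so. That supports the idea that reward colours inference, without identifying the mechanism behind it.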